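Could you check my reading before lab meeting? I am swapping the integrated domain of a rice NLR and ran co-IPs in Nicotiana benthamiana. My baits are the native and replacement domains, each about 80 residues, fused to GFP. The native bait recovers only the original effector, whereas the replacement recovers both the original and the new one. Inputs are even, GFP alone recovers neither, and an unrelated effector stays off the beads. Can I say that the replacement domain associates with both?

Check what was on the beads, since that determines what a band means. With a full-length chimera, the original effector can come down through the retained parts of the NLR, and you would need a domain-deleted receptor to detect that. Your baits contain only the small domain and GFP, so that route is absent, and your controls cover the tag and general stickiness. Read the blot as usual. Show the inputs and controls beside the eluates, and report that the replacement domain associates with both effectors in leaf extracts.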